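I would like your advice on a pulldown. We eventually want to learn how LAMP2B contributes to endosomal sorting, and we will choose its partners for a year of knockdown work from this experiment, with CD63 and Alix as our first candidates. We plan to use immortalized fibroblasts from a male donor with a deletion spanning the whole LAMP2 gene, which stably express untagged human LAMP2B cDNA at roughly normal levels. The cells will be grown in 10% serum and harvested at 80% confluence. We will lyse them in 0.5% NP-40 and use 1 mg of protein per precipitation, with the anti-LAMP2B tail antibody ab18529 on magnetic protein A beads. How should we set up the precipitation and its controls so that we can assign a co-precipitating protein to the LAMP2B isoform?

The first concern with a LAMP2 antibody is usually cross-reaction with LAMP2A or LAMP2C. Here the whole gene is deleted from the only X chromosome, and the cDNA cannot be spliced into either isoform, so any LAMP2 recovered is LAMP2B. Near-normal expression and the absence of a tag also make overexpression and tagging artefacts unlikely.

The antibody could still capture unrelated proteins, which nonimmune IgG would not reveal. The same antibody applied to the deleted cells tests that directly.

A less visible problem is competition. The cytosolic tail is only about eleven residues long and is both the antibody's target and the only surface available to a cytosolic protein such as Alix. An occupied tail may escape capture, while additional antibody may displace its partner. Excellent LAMP2B recovery could therefore coexist with loss of the most relevant sorting factors. Since these cells contain only one isoform, an antibody against the shared luminal domain would be equally isoform-specific and leave the tail free.

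CD63 presents the opposite risk, because it occupies the same membranes and could be recovered in incompletely dissolved fragments. NP-40 at 0.5% with thorough clearing should limit this, although it may also break weak associations.

The recommended plan is to divide each cold, cleared lysate into 1 mg portions and precipitate in parallel with ab18529 and a luminal antibody such as H4B4, using protein G for that mouse IgG1. Treat the deleted parental cells, ideally carrying empty vector, identically with both antibodies. Incubate for about two hours at 4 °C, wash briefly in lysis buffer, and compare inputs and eluates across three independent cultures. Blot for LAMP2, CD63 and Alix, including LAMP1 as a check on membrane carryover.

Reproducible enrichment over the deleted cells, clearly exceeding that of LAMP1, supports assignment to LAMP2B complexes, without proving direct binding or that other isoforms cannot bind. Confidence in that assignment is high, whereas recovery of either candidate is uncertain. Tail-binding partners are expected to favour the luminal precipitation, so absence from the ab18529 eluate alone should not exclude a protein from the knockdown work.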